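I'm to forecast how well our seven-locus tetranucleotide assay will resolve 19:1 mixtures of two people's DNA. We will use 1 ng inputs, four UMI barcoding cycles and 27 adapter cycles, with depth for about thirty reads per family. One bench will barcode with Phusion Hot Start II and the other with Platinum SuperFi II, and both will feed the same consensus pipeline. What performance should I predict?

Read depth is what everyone will ask about, but thirty per family is well beyond the three we require. I'm less comfortable giving one forecast for two versions of the earliest step. That treats things of similar design as equal in a behaviour I haven't measured. It also trusts correction to erase any difference, when a filter that removes a similar fraction from two backgrounds leaves their ratio untouched.

What is my background? It's stutter, chiefly copies one repeat short, and a slip during barcoding can capture an entire family. An unshared heterozygous allele from the minor person will be only 2.5% of its locus. If it lies one repeat below a major allele, the noisier bench could lose it in stutter, or call stutter as an allele under a shared cutoff. I might then blame the operator.

Reasoning alone won't tell me which bench that is, since both enzymes proofread and have a DNA-binding domain. Empirically, and for no known reason, SuperFi II runs about twice as high, near 3% after consensus. That is as large as my signal. A common adapter enzyme won't equalise them, because the four barcoding cycles can count for more even in raw reads.

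I'll provisionally predict poorer resolution at stutter positions on the SuperFi II bench, and propose Phusion for both. First I'll put the same single-source DNAs through our actual lots, with the adapter enzyme fixed, and calculate stutter per locus before and after consensus. Each enzyme we keep will get its own thresholds.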